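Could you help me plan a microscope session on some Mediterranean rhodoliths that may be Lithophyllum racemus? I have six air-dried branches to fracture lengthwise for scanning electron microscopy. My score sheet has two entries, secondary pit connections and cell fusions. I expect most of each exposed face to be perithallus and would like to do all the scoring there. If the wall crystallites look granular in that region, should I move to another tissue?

The perithallus is a good place for this job. Tissue choice becomes a concern when the character is primary crystallite shape. In Mediterranean L. racemus and L. pseudoracemus, a specimen with regular rhomboidal plates in its hypothallus shows irregular ones in its perithallus, so the plates could be wrongly listed as missing. Labs report differing results on that, and anyone scoring the plates should compare tissues in their own specimens.

Your two entries concern connections between cells, which can be read whatever shape the crystallites take.

Find stretches where neighbouring filaments are well exposed. Look along their shared side walls for secondary pit connections, which are small, discrete links between cells of different filaments. Keep them distinct from primary pit connections, which join successive cells within a filament. Record fusions where a broader loss of wall joins neighbouring cell cavities. Examine several fields per branch and save representative images.

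Granular walls are no reason to move, so spend the session in the perithallus as planned.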